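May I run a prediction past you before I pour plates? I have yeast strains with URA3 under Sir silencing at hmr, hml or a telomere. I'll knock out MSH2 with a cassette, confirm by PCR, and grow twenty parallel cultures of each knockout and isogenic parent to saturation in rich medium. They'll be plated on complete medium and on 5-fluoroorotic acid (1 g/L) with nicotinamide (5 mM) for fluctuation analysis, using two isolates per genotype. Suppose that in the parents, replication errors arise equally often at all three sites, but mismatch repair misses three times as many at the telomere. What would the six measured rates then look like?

Nicotinamide inhibits Sir2 on the plates, so intact URA3 is expressed and kills the cell, leaving you to count mutations that arose during growth. Each rate is then roughly the replication error rate multiplied by the fraction escaping repair. Deleting MSH2 takes that fraction to nearly one, exposing the underlying error rate.

Might the deletion also loosen silencing, so that the knockouts no longer report on heterochromatin? Msh2 isn't a core part of the Sir machinery, so I wouldn't expect wholesale loss. To spoil this prediction, any partial loosening would have to change error production substantially, and differently between sites. Its effect on access for mismatch repair is irrelevant once that repair is gone, and nicotinamide removes silencing during selection in both genotypes. I'd go ahead.

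The parents should therefore give similar low rates at hmr and hml, and about three times that at the telomere, taking escaped replication errors as their main source of mutations. All three knockouts should give much higher, roughly equal rates.

For illustration, if errors inactivate URA3 at 3 × 10⁻⁵ per division and repair misses 2%, 2% and 6%, the parents would read 6 × 10⁻⁷, 6 × 10⁻⁷ and 1.8 × 10⁻⁶, and each knockout 3 × 10⁻⁵. That is a fiftyfold rise at hmr and hml and about seventeenfold at the telomere, so the smallest fold increase marks the site where repair was weakest.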